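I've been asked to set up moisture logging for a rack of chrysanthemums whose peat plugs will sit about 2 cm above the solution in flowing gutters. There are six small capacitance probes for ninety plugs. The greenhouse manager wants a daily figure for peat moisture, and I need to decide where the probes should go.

My first thought is to space them evenly and average the signals, but that could blend soaked plugs with dry ones. In 'Euro' cubes hung over stirred solution in humid air, water content runs from below 30% by volume just after transplanting to above 70% where roots cling together across the gap. Gutters may behave differently, so I need to look.

I'll use a mirror, because pulling a plug out could stick its roots together. After noting gap and plug height, I'll tally plugs with no roots in the flow, those with separate roots, and those with an unbroken wet bundle. I'll repeat the tally as the roots grow. Separate roots don't guarantee dry peat, so that group needs probes too.

To check the readings, I'll oven dry spares from each group, early on and once established. Grams lost divided by plug volume in cubic centimetres, times 100, gives percent water.

I'll share the probes among the groups present and send the manager a figure for each, with its share of the rack and the days since transplanting.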